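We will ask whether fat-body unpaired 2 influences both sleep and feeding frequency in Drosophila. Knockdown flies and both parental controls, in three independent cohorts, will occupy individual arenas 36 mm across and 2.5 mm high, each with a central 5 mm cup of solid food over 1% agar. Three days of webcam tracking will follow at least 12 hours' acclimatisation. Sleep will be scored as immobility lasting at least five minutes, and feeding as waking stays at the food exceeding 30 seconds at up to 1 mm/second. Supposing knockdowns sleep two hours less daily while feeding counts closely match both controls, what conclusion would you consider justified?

If this experiment misled despite well-behaved parental controls, the likeliest source would be the translation of position and movement into behaviour, since those controls cannot reveal a scoring error specific to the knockdown.

A fly feeding almost motionlessly for five minutes could be scored as asleep, so a change in long meals might masquerade as a change in sleep. Explaining two hours, however, would take the equivalent of 24 such five-minute episodes daily. Fly meals generally last seconds to tens of seconds, making this unlikely. The existing tracks can also show whether the sleep difference persists away from the cup.

Conversely, a slow stay at the food need not involve eating, and extra waking time could add incidental visits that conceal a fall in meals. Yet the cup covers only about 2% of the floor, flies tend to favour the perimeter, and the duration and speed limits exclude ordinary crossings. Incidental stops would also have to cancel the lost meals closely across three cohorts. Unchanged visit frequency is the simpler reading.

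The justified conclusion is that fat-body unpaired 2 knockdown reduces sleep by about two hours daily, relative to both parental controls, without detectably changing the daily frequency of feeding visits. The result supports an influence on sleep but provides no evidence for one on feeding frequency under these conditions. The amount eaten is a separate quantity that these counts do not measure.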